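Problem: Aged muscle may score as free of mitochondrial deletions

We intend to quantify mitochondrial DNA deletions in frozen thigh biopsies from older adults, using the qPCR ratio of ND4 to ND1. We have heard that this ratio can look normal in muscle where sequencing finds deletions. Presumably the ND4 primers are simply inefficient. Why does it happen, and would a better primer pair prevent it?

The usual approach lets ND4 represent the whole genome, but a deletion that spares both amplicons cannot move the ratio, however good the primers are. Abundant intact molecules also hide rare deleted ones. Both effects follow directly from what qPCR counts, although which dominates in your biopsies would take sequencing to settle. Inefficient ND4 amplification is an unlikely explanation, as it would tend to mimic a deletion.

1. Widen the coverage, which is the essential change. Design 1–2 kb probe assays that together span the major arc and the deletion-prone part of the minor arc. Check that they do not amplify nuclear copies of mitochondrial sequence.

2. Choose a reference that is rarely lost, such as part of the 12S rRNA gene. A deletion that removes the reference distorts every ratio.

3. Give each assay a standard curve, and calculate R = region copies ÷ reference copies. Then 1 − R estimates the fraction disrupted in that region. Do not add the fractions, since one deletion can cross several regions.

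4. Flag a sample if any R falls repeatably. Begin with 0.9, and test it on about ten replicates of intact template. If those fall short, improve amplification or move the threshold. Degraded DNA can also depress long products.

5. Validate against junction sequencing, using a known deletion and 30–50 biopsies with normal ND4 ratios. This strategy reduces missed cervical HPV integrations from about a quarter to under a tenth, but the benefit in muscle could be larger or smaller. Repeat a failed junction search before rejecting a reproducible drop.

6. Interpret negatives narrowly. At 0.9, about a tenth of molecules must be disrupted in one region, and bulk muscle may fall well below that even when individual fibres are badly affected.

Put the effort into the wider panel, and use single fibres or deep sequencing for biopsies in which it shows no drop.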